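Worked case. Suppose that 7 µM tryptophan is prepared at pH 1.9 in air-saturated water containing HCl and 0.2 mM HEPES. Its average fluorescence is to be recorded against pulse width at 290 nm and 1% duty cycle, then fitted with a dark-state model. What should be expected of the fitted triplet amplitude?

Begin by asking whether light can shift any other equilibrium that affects emission. Two relaxations are separable when their rates differ widely, but blend when the rates are close.

Here protonation relaxes at approximately 0.8×10⁶ s⁻¹ + 0.8×10⁹ M⁻¹s⁻¹ × [HEPES], or about 1 µs⁻¹, close to the triplet's decay rate. Such solutions brighten over 0.5–10 µs, probably because excitation favours the more fluorescent zwitterion. The fitted amplitude will be too small, and may vanish.

A trace of buffer therefore leaves the triplet masked. Raising HEPES to 40 mM gives an exchange rate near 33 µs⁻¹ and negligible distortion, even at this unusual pH. Use 0.477 g per 50 mL, adding the HCl before the final water. Before fitting, verify with a 0–40 mM series at the top irradiance that the brightening is gone and the last curves coincide.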